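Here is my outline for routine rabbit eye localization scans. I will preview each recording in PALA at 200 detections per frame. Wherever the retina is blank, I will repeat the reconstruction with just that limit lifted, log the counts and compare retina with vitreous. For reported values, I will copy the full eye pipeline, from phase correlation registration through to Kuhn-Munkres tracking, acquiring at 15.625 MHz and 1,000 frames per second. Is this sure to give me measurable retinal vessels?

The plan is sound. PALA capped at 200 can erase the rabbit retina even when that exceeds the expected bubble count, and changing only the cap isolates that loss in a way that rescanning cannot. If coherent vessels emerge above the vitreous background, you have shown that the cap hid them. You are also right to take no values from that run, whose false localizations prevent reliable quantification.

Your measurement pipeline gives low background and distinct retinal and choroidal vessels under those acquisition settings. Make sure your copy includes adaptive singular value decomposition filtering over 800 frames, the 50 Hz high-pass filter, subtraction of the vitreous intensity's standard deviation, flow direction splitting, the 3 × 3 pixel Gaussian localizer and a minimum track length of 10 consecutive frames. Its performance belongs to the combination.

It cannot guarantee vessels in every eye, since a plane can miss them and an injured retina can be truly sparse. Go ahead as written, and send any persistently blank retina for checks of filters, plane, sensitivity and perfusion.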